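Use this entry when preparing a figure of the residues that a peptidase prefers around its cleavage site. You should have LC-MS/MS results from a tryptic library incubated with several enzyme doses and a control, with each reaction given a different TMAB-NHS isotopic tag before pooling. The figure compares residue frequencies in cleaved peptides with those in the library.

1. Search for iodinated Tyr and His (+125.897, +251.793 Da) and cyanylated Cys (+24.995 Da). Tag impurities can create these unevenly across channels, producing false preferences.
2. Remove all peptides containing these residues from both the cleaved and background sets. Remove unmodified forms too, because they lose signal even when side products go unseen.
3. Build the figure from the remainder, counting only dose-dependent losses, since real cleavage follows the enzyme.
4. Mark Cys, Tyr and His as untested, because readers could mistake their absence for rejection by the enzyme.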